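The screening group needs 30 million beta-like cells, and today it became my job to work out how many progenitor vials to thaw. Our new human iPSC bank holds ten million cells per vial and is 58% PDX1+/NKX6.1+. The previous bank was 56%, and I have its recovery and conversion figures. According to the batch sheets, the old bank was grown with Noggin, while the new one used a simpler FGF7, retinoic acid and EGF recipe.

I cannot reuse the old conversion figure. With BMP unblocked, the new double-positive cells could harbor an intestinal program and deliver almost nothing. I will thaw one vial, co-stain CDX2, PDX1 and NKX6.1, and divide triple-positives by all double-positives. A large share would make me consider rebanking with Noggin throughout stages 2–4. A small share would not settle matters, since CDX2 can drop without better yield, as happens after brief early LDN193189. I will therefore run a pilot induction and divide 30 million by the C-peptide+/NKX6.1+ cells obtained per vial.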